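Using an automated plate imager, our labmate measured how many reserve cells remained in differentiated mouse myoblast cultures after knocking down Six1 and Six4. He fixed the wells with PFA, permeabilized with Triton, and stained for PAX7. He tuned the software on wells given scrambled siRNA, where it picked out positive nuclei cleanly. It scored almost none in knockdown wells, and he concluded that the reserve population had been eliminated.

Depleting Pax7 regulators may dim reserve cells enough to escape an assay tuned on controls. He should optimize on knockdown cultures, using glass coverslips because acetone attacks polystyrene. Alongside his routine stain, he should try −20°C acetone for 10 minutes, with a 10-minute air-dry before blocking. Its benefit in cultures is unproven, so he must check for specific nuclear signal against no-primary coverslips. He can then process both groups with the better treatment, set the threshold from background, and recount, using MYOD and myogenin to assess whether cells changed state.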